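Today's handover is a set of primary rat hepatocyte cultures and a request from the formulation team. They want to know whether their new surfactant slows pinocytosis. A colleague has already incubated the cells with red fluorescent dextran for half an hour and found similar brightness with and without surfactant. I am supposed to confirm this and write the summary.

Repeating that incubation would only confirm net accumulation. Cells can expel fluid within minutes, and a treatment that slows both directions, as latrunculin does in fly cells, can halve entry while late brightness looks normal. I don't know whether this surfactant does that, so I need to check.

I will compare uptake after a 1-minute pulse. Then I will preload untreated hepatocytes, wash, and follow dextran loss with and without surfactant, especially during the first 5 minutes. Lower early uptake with slower loss would mean that both directions are inhibited. The summary waits for both measurements.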